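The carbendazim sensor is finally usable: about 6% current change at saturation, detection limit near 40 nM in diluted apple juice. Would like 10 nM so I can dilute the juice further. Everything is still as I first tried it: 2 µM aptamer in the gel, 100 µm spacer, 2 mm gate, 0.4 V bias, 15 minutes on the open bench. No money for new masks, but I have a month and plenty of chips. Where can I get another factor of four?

My best bet is to gain about twofold from a quieter baseline and the rest from better target delivery. With only 6% full response, small drifts matter, and 15 minutes on an open bench invites evaporation and temperature changes.

I would work in this order:

- Cover the chip. Use a humid, shielded box, equilibrate all solutions to the same temperature, and average the last 30 seconds at a fixed time. Subtract a neighbouring device carrying scrambled DNA in the same juice.
- Supply more target. If the spacer sets the gel thickness, the gate holds roughly 0.6 pmol of aptamer, equivalent to all the carbendazim in 60 µL at 10 nM. Try 0.5 to 1 mL with gentle mixing for 30 minutes.
- Try one chip at 18, 21, 25, 30 and 37 °C. With a neutral target, the signal comes from the aptamer changing shape, which temperature can enlarge, erase or reverse. A gain is not guaranteed, so compare 40 nM responses against blank scatter, then calibrate and measure at the best temperature, whichever way the current moves.
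- Reduce the aptamer if extra volume helps. Compare 0.5, 1 and 2 µM, then try a 25 to 50 µm spacer cut from shim stock. Fewer sites deplete the sample less and thinner gels equilibrate faster, although either may reduce the maximum signal.
- Sweep the gate bias from 0.2 to 0.5 V in 50 mV steps. Choose the best response relative to blank scatter, which may not be at peak transconductance. Leave the gate size alone.

Spend the first few days comparing covered and open blanks, then small and large volumes of 40 nM standard, recording for 45 minutes. Quieter covered blanks implicate the environment, a larger response with more volume indicates depletion, and a signal still rising at 15 minutes calls for more time or a thinner gel.

Use the next two weeks to optimise, with at least four chips per condition. In the last week, run ten juice blanks and spikes at 5, 10, 20 and 40 nM on three days, looking for 10 nM to clear the blank by three standard deviations. Use your intended dilution throughout, with matched pH and salt, since less juice may itself help. If you still fall short, concentrate fivefold by solid-phase extraction and check spike recovery.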